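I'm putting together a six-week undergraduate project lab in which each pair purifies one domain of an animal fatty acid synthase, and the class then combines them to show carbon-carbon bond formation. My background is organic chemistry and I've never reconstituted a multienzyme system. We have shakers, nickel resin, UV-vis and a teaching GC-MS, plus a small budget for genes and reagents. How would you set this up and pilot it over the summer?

I'd simplify it to three proteins, with several pairs making each: the mouse or human ketosynthase-transferase didomain (KS-MAT), its acyl carrier protein (ACP), and E. coli FabG. KS-MAT is best kept together, and FabG replaces the native ketoreductase, which is awkward to isolate. Order His-tagged constructs with published boundaries, checking Addgene first, and coexpress ACP with Sfp to attach its essential thiol arm.

Express in BL21(DE3) with 0.2 mM IPTG overnight at 18 °C, then nickel-purify and desalt. Try 2 µM KS-MAT, 100 µM ACP, 5 µM FabG, 100 µM octanoyl-CoA and 200 µM each of malonyl-CoA and NADPH in phosphate at pH 7. Avoid DTT, which cleaves thioesters. Follow NADPH consumption at 340 nm.

To prove bond formation, hydrolyse a 1 mL reaction with warm KOH, acidify, extract, dry and silylate. Compare by GC-MS with authentic 3-hydroxydecanoic acid. Expect only micrograms, so make plenty of ACP.

Over the summer, test KS-MAT expression first, then recovery of the standard, then the reaction with each protein omitted in turn. If the product is faint, use selected-ion monitoring. In class, allow a week each for expression, purification, gels, UV assays, GC-MS and repeats. Freeze spare active protein so that one failed prep cannot sink everyone's experiment.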